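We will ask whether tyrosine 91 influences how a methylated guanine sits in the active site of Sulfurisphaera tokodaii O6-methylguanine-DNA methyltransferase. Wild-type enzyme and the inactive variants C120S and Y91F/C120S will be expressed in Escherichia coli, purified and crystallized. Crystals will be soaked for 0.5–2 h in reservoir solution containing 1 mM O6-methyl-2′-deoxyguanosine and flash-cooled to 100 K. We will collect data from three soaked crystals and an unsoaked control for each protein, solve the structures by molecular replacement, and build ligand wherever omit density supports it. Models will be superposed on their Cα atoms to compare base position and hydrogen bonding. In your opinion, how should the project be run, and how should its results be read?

Let's start with which comparison isolates tyrosine 91. C120S and Y91F/C120S differ only by its hydroxyl, and neither can accept the methyl group, so both can hold intact substrate. Wild type can react during the soak, even well below its preferred temperature, so there we expect methylated Cys120 and probably little ordered nucleoside. That would mislead us if we forced substrate into the model, but we are building only what omit density supports, and our inactive pair is unaffected.

Next we should ask whether a free nucleoside sits as a base in DNA would. We lose the phosphate contacts and the duplex, so the sugar may well wander. The base, however, is flipped out of DNA into a snug pocket, where local contacts aim its methyl group at residue 120. To spoil our comparison, it would have to adopt a different binding mode, which is unlikely and would be evident from that geometry. Both variants also receive the same ligand, so the missing strand mainly limits what we can say about DNA binding and base flipping.

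We could also mistake weaker binding for movement, because a partly occupied ligand is placed less precisely. At around 2 Å, coordinate errors might be roughly 0.2 Å, and somewhat more for weak density. A consistent shift of 0.5 Å or more would be credible, while a tenth or two would not.

So we run the project as planned, matching soak times, checking the unsoaked maps for waters or buffer in the pocket, and refining ligand occupancy. We compare C120S with Y91F/C120S and read wild type as a check on methyl transfer. A reproducible shift or tilt with altered hydrogen bonds means the hydroxyl helps position the base. An unchanged pose means the hydroxyl is dispensable for that placement, although the aromatic ring, which phenylalanine retains, may still matter.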